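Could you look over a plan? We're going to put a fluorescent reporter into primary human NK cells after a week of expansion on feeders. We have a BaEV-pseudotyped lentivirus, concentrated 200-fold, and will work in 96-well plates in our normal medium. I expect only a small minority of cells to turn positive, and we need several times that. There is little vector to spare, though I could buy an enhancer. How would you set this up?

Transduce for 24 hours in medium thickened to 3 centipoise (cP) with methylcellulose. Compared with normal medium, at about 0.8 cP, this raises transduction roughly five- to eightfold without detectably affecting viability or killing. Using five times the vector would only about double it. Skip the enhancer, since most do less than thickening and they add nothing alongside it.

1. Prepare a 3% stock of 56 kDa methylcellulose in IMDM.
2. Look up the percentage that gives 3 cP for that grade. Alternatively, time dilutions through a capillary viscometer at 37°C, taking viscosity in cP as about 0.69 × sample time / water time.
3. Calculate stock volume as final volume × target percentage / 3. The final volume includes the liquid that comes with the cells and vector.
4. Put 100,000 cells in each well, in about 200 µL containing the methylcellulose, 100 U/mL IL-2 and a starting dose of 1–2 µL of vector. Refine the dose on NK cells, as HEK293T titres tend to understate BaEV activity.
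5. Give some cells from the same donor the same non-saturating dose in normal medium.
6. After 24 hours, wash with warm medium and restart expansion. A second day with vector gains nothing.
7. Count viable reporter-positive cells on day nine. Earlier fluorescence overstates stable transduction.

If the thickened wells yield no more, verify the viscosity and try nearby concentrations, returning to your normal medium if none helps. If they yield more, confirm this in further donors and then lower the vector dose to what your cell requirement calls for.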